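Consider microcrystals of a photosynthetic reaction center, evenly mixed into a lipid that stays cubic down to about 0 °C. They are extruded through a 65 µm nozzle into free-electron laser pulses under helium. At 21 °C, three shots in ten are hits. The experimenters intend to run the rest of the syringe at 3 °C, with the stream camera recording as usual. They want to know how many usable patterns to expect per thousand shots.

Randomly placed crystals give Poisson counts, so the hit fraction is H = 1 − exp(−λ), and here λ = 0.36. This mean scales with path length, which the nozzle does not fix: cold, stiffened lipid can widen and form lumps under the pulses instead of detaching. Average dozens of beam-on diameters to obtain the cold-to-warm ratio r, then substitute rλ. If r = 2, hits reach 51%. Single-crystal shots, λexp(−λ), fall from 83% to 69% of hits, yet rise from 250 to 350 per thousand shots. Confirm this rough prediction with a pilot.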